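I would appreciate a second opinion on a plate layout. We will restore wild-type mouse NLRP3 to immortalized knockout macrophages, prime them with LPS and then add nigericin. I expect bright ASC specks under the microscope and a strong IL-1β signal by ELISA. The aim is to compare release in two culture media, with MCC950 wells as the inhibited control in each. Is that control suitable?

Yes, it is. MCC950 becomes unreliable when NLRP3 is fused to a partner, such as PACT or TDP43, that makes it cluster and signal in primed mouse macrophages without any trigger. Your protein is wild type and is activated by nigericin, and MCC950 suppresses that response dose-dependently. The specks you expect are a normal result of activation and give you no reason to switch inhibitors.

For each medium, include wells with LPS alone, wells with LPS, nigericin and vehicle, and wells with LPS, nigericin and MCC950. Have the drug on the cells at least 30 minutes before nigericin. A short series across 0.1–10 µM will show the dose response and let you choose one concentration for later plates.

Keep cell number, solvent and stimulation time equal throughout. Compare the IL-1β concentrations between media, and express inhibition as 100 × treated/vehicle within each medium. Run the plate as you intended, with MCC950 as your inhibited control.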